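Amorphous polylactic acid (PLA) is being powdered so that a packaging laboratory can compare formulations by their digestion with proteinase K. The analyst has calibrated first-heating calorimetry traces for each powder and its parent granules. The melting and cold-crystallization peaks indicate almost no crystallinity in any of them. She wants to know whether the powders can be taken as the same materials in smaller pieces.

Compare mobile and rigid amorphous fractions before and after grinding, using the size of the glass-transition step. The reason follows from how the trace arises.

Each gram contains crystals (X), mobile amorphous chains (M) and rigid amorphous chains (R), so X + M + R = 1.

Melting counts both original crystals and those grown during heating. Hence X = (ΔHm − |ΔHcc|)/ΔH°, where ΔHcc is the cold-crystallization enthalpy and ΔH° is the melting enthalpy of fully crystalline polymer. This fixes only the sum M + R, so any transfer from M to R goes unseen.

At the glass transition, only M gains freedom to move. Mass-normalized heat flow therefore shifts by Δq = βMΔCp°, where β is the heating rate in K/s and ΔCp° is the fully amorphous heat-capacity step. Measuring Δq between baselines extrapolated to the midpoint gives M = Δq/(βΔCp°), and then R = 1 − X − M. Use PLA's own reference values.

Reject powders whose M falls and R rises beyond uncertainty. In PET, grinding can cause this shift and reduce degradability. For PLA, test that link by digesting size-matched powders ground with and without cooling.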